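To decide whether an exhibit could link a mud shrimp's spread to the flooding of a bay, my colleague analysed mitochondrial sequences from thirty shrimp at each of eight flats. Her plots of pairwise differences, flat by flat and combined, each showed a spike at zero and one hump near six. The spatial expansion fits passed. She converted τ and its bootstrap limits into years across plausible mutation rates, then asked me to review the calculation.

Her analysis is appropriate. An accepted fit becomes misleading when there are two peaks away from zero, because τ may track one and conceal the other. Here the spike at zero reflects recent local ancestry, which the spatial model already includes. That leaves a single expansion peak, consistent across the flats and the combined sample, so nothing calls for simulating successive expansions. She can go ahead and compare her date range with the age of the flooding, carrying the mutation-rate uncertainty into the exhibit's wording.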